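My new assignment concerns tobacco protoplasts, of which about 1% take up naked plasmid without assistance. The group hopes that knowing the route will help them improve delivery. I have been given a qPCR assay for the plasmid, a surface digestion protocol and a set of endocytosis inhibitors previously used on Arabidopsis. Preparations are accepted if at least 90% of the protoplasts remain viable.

That viability cutoff worries me, because it allows ten times as many damaged cells as competent ones. A drug could stop all genuine entry and still raise my signal by letting plasmid into the others. Digestion would not reliably remove it.

I expect a treated-to-control ratio near r + kd/f, where r is the genuine uptake left, d the newly leaky fraction, f the competent fraction, and k the plasmid load of a leaky cell relative to a competent one. If k is 1, holding the error below 0.1 requires leakage below 0.1%.

I will confirm f by confocal imaging after protease stripping, estimate d with an impermeant dye during exposure, and take k from labeled plasmid brightness. Each drug needs its own titration, since tolerance in Arabidopsis may not carry over. Where leakage persists, I will switch drugs or sort intact protoplasts.

This reasoning comes from sparse mammalian evidence, so I will check whether extra plasmid actually appears in dye-positive cells. Only repeatable decreases with independent inhibitors will earn a pathway assignment.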